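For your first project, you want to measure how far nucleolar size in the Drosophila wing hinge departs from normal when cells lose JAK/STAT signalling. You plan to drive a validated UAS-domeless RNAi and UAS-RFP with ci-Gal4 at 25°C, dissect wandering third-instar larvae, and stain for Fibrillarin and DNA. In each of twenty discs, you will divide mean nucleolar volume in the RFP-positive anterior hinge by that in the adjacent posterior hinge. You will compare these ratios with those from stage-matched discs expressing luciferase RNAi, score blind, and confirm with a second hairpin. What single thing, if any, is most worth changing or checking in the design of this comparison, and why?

Let's start with what the ratio buys us. Both regions share a larva, a fixation and a staining tube, so much of the variation in nutrition and antibody penetration cancels. Anterior and posterior hinge may differ naturally, but our luciferase discs measure that difference and also control for Gal4, RFP and hairpin expression. The second hairpin addresses off-target effects, stage matching addresses developmental drift, and blind scoring protects the segmentation. With one ratio per disc, we also have a sensible unit of replication.

Now let's look at the denominator. We want the departure from normal, and the ratio gives us that only if posterior nucleoli are unaffected by anterior knockdown. Those cells do not express the hairpin, but they belong to the same growing organ. JAK/STAT supports hinge growth, and we are reducing it across an entire compartment. Wing discs coordinate growth between compartments, so slowing one can slow the other, while dying cells can stimulate proliferation nearby. Nucleolar size tracks growth, and we are sampling the neighbours most exposed to local signals.

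Suppose, for illustration, that anterior volume falls by 30% and posterior volume by 20%. We would get 0.70 divided by 0.80 and report a fall of only about 12%. If posterior nucleoli enlarged, we would exaggerate the effect. Comparing with luciferase ratios would not expose either error, and a second hairpin would reproduce it. We don't know that the posterior responds in this particular case, but the ratios alone cannot tell us.

The risk worth checking, then, is that our internal reference moves. We should compare absolute posterior nucleolar volumes between domeless and luciferase discs, processed together and imaged with identical settings. If they agree closely relative to the effect we are measuring, we keep the ratio. If they differ, or the comparison is too imprecise to tell, we take our estimate from anterior knockdown hinge against anterior luciferase hinge.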